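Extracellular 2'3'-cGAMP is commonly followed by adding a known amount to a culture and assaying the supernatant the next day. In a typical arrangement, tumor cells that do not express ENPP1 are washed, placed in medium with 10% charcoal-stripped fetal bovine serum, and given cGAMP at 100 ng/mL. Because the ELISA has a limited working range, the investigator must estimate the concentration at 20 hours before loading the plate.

Expect close to 100 ng/mL, and dilute as for time zero. Ordinary serum destroys cGAMP through soluble ENPP1, but charcoal-stripped serum can lack this activity, even though stripping is aimed at small molecules. Unless the cells supply active enzyme, most of the dose survives overnight.

Divide the expected concentration by the standard curve's midpoint to obtain the dilution. A midpoint of 2 ng/mL gives 1:50. Planning for near-total loss can leave samples tenfold or more too concentrated. The evidence concerns one commercial product, so confirm each lot in cell-free wells.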